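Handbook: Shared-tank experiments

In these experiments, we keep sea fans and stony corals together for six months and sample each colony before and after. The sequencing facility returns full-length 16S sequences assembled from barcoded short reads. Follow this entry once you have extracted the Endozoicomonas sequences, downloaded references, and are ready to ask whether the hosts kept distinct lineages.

1. Find recurring blocks that distinguish 16S copies within complete genomes, because one symbiont's divergent copies can resemble separate lineages.
2. Label tank sequences and references by those blocks, shelving unclear cases, because databases mix copy types too.
3. Align each type alone, because uneven copy sampling can mimic host preference. Tally exclusions per host, since the main type may omit about a third.
4. Compute likelihood, parsimony, and Bayesian trees, because some two-thirds of splits can depend on the method.
5. Track only clades common to all three, because any single tree can overstate resolution.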